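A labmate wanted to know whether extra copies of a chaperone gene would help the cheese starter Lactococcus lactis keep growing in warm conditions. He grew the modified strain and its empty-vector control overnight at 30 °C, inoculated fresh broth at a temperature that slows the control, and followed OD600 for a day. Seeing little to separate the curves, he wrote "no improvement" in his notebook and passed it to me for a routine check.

Most people would first add replicates to the same one-day experiment. That would only measure more precisely a period in which the benefit may not yet show. Both strains start with cell components made at 30 °C, which might mask a difference until growth has diluted them.

I advised him to keep five independent lineages of each strain at the warm temperature for about seven daily passages. Every 24 hours he should measure OD600 and restart each lineage at 0.1 in fresh broth, using an inoculum of 0.1 × final volume / measured OD600. Matching densities on the first two days are no reason to stop.

Once both strains give steady daily values, he should average each lineage over a window chosen in advance, such as the last three passages, and apply a two-sided Welch's t-test to those averages.

The evidence for this delay is limited and comes from yeast, so he should plot every passage and continue if either strain drifts. For now, his notebook should read "no difference seen on day one."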